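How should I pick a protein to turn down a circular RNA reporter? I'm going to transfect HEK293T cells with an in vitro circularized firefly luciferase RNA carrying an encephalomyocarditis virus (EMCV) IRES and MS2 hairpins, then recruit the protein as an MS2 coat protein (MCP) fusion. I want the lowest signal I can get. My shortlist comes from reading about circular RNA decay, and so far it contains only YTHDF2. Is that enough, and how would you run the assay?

Add CNOT7-MCP and DCP1A-MCP, and let measurements on your circle decide. A shortlist based on natural substrates misses them, since deadenylation and decapping factors look useless against an RNA with no tail or cap. Yet in cultured human cells, tethering either one cuts luciferase output from a synthetic circle by over 90%. Keep YTHDF2 as a candidate. It removes about 40% of output from plasmid-derived circles, but figures from different formats do not rank the proteins.

Here is a workable procedure.

1. Transcribe firefly RNA with six MS2 hairpins, a hairpin-free firefly version, and a hairpin-free Renilla reference, all with the EMCV IRES. Circularize them with permuted group I introns.
2. Heat 20 µg of each in 86 µl water at 65 °C for 3 minutes and chill. Digest with 20 U RNase R for 15 minutes at 37 °C, add 10 U for another 15 minutes, and purify.
3. Make MCP fusions of CNOT7, DCP1A, YTHDF2 and Flag as capped, tailed mRNAs containing 5-methylcytidine and pseudouridine. Flag-MCP is your negative control. Catalytically inactive CNOT7 (D40A) cannot fill that role, because it still represses.
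4. Seed 20,000 cells per well in a 96-well plate. After 24 hours, transfect effector, target and reference at 6:1:1, totaling 100 ng. Pair every effector with both firefly versions.
5. Read both luciferases 48 hours later. Remaining output is each well's firefly/Renilla ratio divided by the mean ratio for Flag-MCP on the same target.
6. Inspect the raw hairpin-free signals. If they also fall, lower the dose and check toxicity. If nothing represses, check fusion expression and hairpin placement.

Use the fusion that gives the strongest hairpin-dependent repression. If you can afford to build only one, start with CNOT7-MCP or DCP1A-MCP.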